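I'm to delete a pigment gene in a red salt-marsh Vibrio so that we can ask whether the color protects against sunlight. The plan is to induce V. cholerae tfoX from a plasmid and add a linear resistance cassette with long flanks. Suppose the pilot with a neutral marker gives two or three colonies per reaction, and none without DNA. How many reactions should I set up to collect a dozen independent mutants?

Before multiplying reactions, I should ask whether tfoX alone undersells this isolate. TfoX needs QstR alongside it, and in a weak transformer, supplying both can lift the yield a hundredfold or more. That isn't established for my isolate, so I'll induce independent cultures carrying either tfoX or tfoX-qstR with 100 μM IPTG, including no-DNA and strong-transformer controls. For each, I'll divide resistant colonies by viable cells. Those few pilot colonies matter, since I wouldn't expect a rescue from nothing. If the gain is large, I'll make the pigment deletion with co-expression and calculate the number of reactions from the new frequency.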